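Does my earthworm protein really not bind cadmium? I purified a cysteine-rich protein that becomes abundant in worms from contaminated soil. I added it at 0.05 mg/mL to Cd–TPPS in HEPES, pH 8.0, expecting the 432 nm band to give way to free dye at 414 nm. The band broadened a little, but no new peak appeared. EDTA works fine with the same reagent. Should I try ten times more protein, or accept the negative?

**Best answer:** Call it inconclusive and repeat with 0.1% SDS. TPPS sticks to proteins, probably through its sulfonates, and then absorbs at longer wavelengths. Your protein could have taken the cadmium while leaving the dye looking much like the starting complex. Extra protein is likely to make that worse, whereas SDS suppresses the sticking.

Use final concentrations of 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS and 6 µM cadmium sulfate. Add the SDS after the 432 nm band develops, then your usual amount of protein. Scan 400–450 nm against a protein-free blank. Binding shows as 414 nm going up while 432 nm goes down.

Run 0.1 mg/mL lysozyme as a negative, and put EDTA in a cuvette that also contains your protein to prove that released dye is visible there.

The recipe has had little testing across proteins, so scan cadmium-free TPPS with and without yours, each with and without SDS. Keep the lowest SDS level that holds the peak at 414 nm. Folding may suffer in detergent, so verify the outcome by isothermal titration calorimetry without dye or SDS.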